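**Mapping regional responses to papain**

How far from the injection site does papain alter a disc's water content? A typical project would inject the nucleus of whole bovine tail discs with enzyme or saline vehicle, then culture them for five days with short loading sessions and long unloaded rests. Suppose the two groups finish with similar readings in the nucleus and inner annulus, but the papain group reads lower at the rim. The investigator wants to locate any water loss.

A difference at the rim may belong to the controls. Vehicle-injected outer annulus can swell during culture, leaving papain tissue drier by comparison although still near its original hydration. Little shift is expected in the two inner regions. Since experience varies among laboratories, first look for control swelling in about five animals, and let that pilot set the sample size.

Build the map from three groups, randomly drawn from every tail: uncultured day 0, vehicle and papain. Use one washing procedure, and end all cultures at the same stage of the loading cycle. Promptly weigh about 50 mg from each region, freeze-dry until the mass is stable, and express water as 100 × (wet − dry)/wet.

For each region, tabulate three differences, with intervals that allow for animal and multiple comparisons. Vehicle minus fresh shows how the controls changed. Papain minus vehicle gives the enzyme's effect within culture. Papain minus fresh shows net water loss or gain.

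Mark a region on the map as having lost water only when that last difference is convincingly negative.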